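Strong RNAi induction can hide a mutant's sensitivity

When you use feeding RNAi against an essential gene to test whether a mutant tolerates the stress worse, full induction can give a false negative. In adult C. elegans fed RNAi against the arginyl-tRNA synthetase gene rrt-1, gcn-2 mutants and wild type die about equally early when the bacteria are induced with 1 mM IPTG. At 0.25 mM, the mutants live roughly 10% less than wild type. The usual push for maximum induction would lead you to dismiss a gene that protects the animal. The warning sign is a treatment that sharply shortens life in both genotypes and leaves their survival curves together.

The likely explanation is that weaker induction only partly inactivates the target, leaving room for the genotypes to differ. Alternatively, variation between runs could obscure a small gap at the higher dose.

For this comparison, induce with 0.25 mM rather than 1 mM IPTG. These concentrations refer to the liquid bacterial culture before it is seeded on plates. Include identically induced empty-vector controls for both genotypes, so that you can distinguish sensitivity to the RNAi from a difference in normal lifespan.

At 0.25 mM, the sensitivity shows with two gcn-2 alleles, and also with RNAi against the lysyl-tRNA synthetase gene krs-1. The effect on wild type does not have to be mild: krs-1 RNAi at this dose cuts wild-type lifespan by over 40% and still separates the genotypes. Do not reject a dose merely because the worms die young.

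Masking at 1 mM is seen with rrt-1 RNAi and one gcn-2 allele. Whether it extends to your own clone or mutant needs checking, so do not assume that full induction is safe. Run both genotypes together on RNAi and empty vector at 0.25 and 1 mM, with about 100 worms per group across several plates. Compare the gap between genotypes, relative to their controls, at each dose.

If your mutant and wild type die early together at 1 mM, try 0.25 mM before concluding that the gene has no role, and adopt the lower dose if it reproducibly separates them better.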